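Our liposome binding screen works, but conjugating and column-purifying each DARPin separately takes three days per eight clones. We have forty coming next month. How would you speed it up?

I'd make one large batch of liposomes, couple all forty DARPins in parallel in a 96-well plate, and drop the individual columns. The main thing to control is leftover free DARPin, which competes for the target and can make a good binder look poor.

If you can still choose the constructs, add a single C-terminal cysteine, since the standard scaffold has none. Purify on nickel resin in a filter plate, reduce with TCEP, and remove it with a desalting plate just before coupling. Mix with fresh liposomes containing 1 to 2 mol% maleimide-PEG lipid, using 50 to 100 µL per well at pH 6.5 to 7. Start around 2 mM lipid and 1 to 2 µM DARPin, which offers roughly 40 to 80 proteins per 100 nm liposome. Leave for two hours at room temperature or overnight in the cold, then quench with cysteine. With purified proteins in hand, all forty should take about two days. A terminal AviTag also works: biotinylate with BirA, remove free biotin thoroughly, and mix with neutravidin liposomes.

At that low input, you may be able to dilute and assay without cleanup. If free protein still interferes, use parallel dialysis with a 300 kDa membrane or a filter plate packed with Sepharose CL-4B. Ordinary desalting plates won't separate DARPins from liposomes. If the constructs are fixed, your current chemistry can go into the same plate format. If that is EDC/NHS, though, check weak and negative clones as free proteins before discarding them. Even with identical lysines, a few substitutions can make a good binder look dead, probably by changing coupling yield or orientation.

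For His-tagged clones, the fastest alternative is mixing them with liposomes containing a few percent nickel-NTA lipid for 30 minutes. That suits a first pass in simple buffer, but the attachment is unreliable in serum or EDTA, and a His-tagged target will bind the liposomes directly. If you expect many nonbinders, screen the free proteins by ELISA and conjugate only the best eight.

Before they arrive, run eight known clones through the shortcut, with and without cleanup, and check that the ranking holds. If it differs from an EDC-based ranking, the old one may be wrong, so check the free proteins by SPR or BLI. Put a strong binder and a nonbinder on every plate, and remake the finalists with full cleanup and matched loading, ideally through one defined attachment site, since differences in surface density or orientation can masquerade as differences in affinity.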